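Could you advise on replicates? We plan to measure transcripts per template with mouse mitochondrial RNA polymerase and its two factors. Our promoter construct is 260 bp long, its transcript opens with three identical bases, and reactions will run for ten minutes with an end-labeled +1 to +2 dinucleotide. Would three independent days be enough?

That depends on something replication cannot test: you are counting RNA through a tiny primer sitting on a repeat. Such primers can pair perfectly and still slip or stop early. If yours does, all three days could agree on a yield that undersells the promoter.

At the human light-strand promoter, the dinucleotide slips and also forms a dead-end trimer. The primer that works there is the 5′-phosphorylated +1 to +3 trinucleotide, homopolymer though it is. The seemingly better anchored +2 to +4 version primes poorly, for unknown reasons.

For mouse this is only a suspicion, so pilot the +1 to +3 trimer beside your dinucleotide. A suitable primer should give no ladder with the repeated nucleotide alone, and efficient one-base extension with the +4 nucleotide alone. Book your three days once it also gives full-length run-off with all four NTPs.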